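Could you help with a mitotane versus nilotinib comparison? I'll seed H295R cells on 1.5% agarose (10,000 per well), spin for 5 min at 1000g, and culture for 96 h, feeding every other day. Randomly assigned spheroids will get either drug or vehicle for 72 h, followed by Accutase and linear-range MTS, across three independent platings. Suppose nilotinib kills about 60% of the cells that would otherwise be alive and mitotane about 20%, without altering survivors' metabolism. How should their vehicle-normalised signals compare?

MTS reports the total reducing activity of the living cells in the well. You are working in its linear range and supposing that survivors' metabolism is unchanged, so the blank-corrected signal should follow the number of viable cells recovered. Dissociating first also largely removes the problem of reagent reaching the outside of a spheroid more readily than its centre.

I did consider whether the spin and four days of aggregation could leave a dead core that looked like drug killing. Five minutes at 1000g is an ordinary way to start spheroids and should do little damage. An aggregate of 10,000 cells will be roughly a few hundred micrometres across, so some central stress or death is possible despite feeding. However, random assignment spreads that equally across the groups, and cells that are already dead contribute essentially nothing to either the treated or the vehicle signal. Your percentages refer to cells that would otherwise be alive, so even a sizeable core would leave the ratios unchanged.

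The other possibility is unequal recovery, since drug-loosened spheroids may shed cells during medium removal or dissociate more readily in Accutase. To erase the expected difference, you would have to recover nilotinib survivors about twice as efficiently as mitotane survivors. That is unlikely with the same handling and digestion taken to completion, and a quick look for remaining clumps would reveal a gross problem.

I would expect nilotinib to give about 40% of the vehicle signal and mitotane about 80%, after subtracting cell-free blanks. The nilotinib signal should therefore be about half the mitotane signal, corresponding to three times the loss of viable cells. Your design should show that difference, and you can read it as greater killing by nilotinib at the concentrations tested over these 72 hours.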